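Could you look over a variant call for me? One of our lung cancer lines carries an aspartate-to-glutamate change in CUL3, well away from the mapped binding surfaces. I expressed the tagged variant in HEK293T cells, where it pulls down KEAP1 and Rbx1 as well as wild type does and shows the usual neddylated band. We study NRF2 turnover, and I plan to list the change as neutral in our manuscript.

Hold that call. Even a mild, distant substitution can leave assembly intact yet impair degradation, apparently by loosening the adaptor's grip on substrate. Evidence for this is narrow, so test yours.

Compare NRF2 levels with empty vector, wild type and variant at matched, nonsaturating expression. Then briefly inhibit the proteasome to equalize NRF2, pull down KEAP1, and compare NRF2 recovered per KEAP1. Finally, deplete CUL3 and KEAP1 separately in your line and several wild-type lines. If effective depletion raises NRF2 only in the controls, your line's pathway is probably already inactive.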